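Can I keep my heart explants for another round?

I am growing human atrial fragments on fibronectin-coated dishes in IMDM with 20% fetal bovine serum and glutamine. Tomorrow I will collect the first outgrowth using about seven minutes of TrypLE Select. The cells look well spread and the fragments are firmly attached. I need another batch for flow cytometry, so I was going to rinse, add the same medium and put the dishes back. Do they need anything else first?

Best answer: Your plan is fine. Extra treatment becomes a concern when explants are harvested repeatedly in serum-free medium. There, TrypLE can leave the plastic poorly adhesive, probably by stripping fibronectin, so the coating is reapplied after each collection. Your medium contains 20% serum, which brings replacement attachment proteins with every feed, so recoating is probably unnecessary. Collect the cells, rinse gently enough to leave the fragments in place, and refeed as usual. Harvest again when the new outgrowth approaches confluence, typically after about a week.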